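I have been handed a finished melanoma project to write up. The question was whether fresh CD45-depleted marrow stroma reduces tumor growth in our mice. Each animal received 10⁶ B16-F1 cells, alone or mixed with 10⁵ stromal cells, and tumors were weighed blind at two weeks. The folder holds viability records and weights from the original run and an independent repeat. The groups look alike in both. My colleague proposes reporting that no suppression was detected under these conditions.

A hasty verdict that too much stroma had masked the effect would be wrong here. That concern arises when stromal cells match or outnumber tumor cells, since suppression can be clear at one per ten, faint at equality, and missing at two per one. Had we used those higher ratios, I would ask for a lower stromal dose before concluding anything.

Our ratio, however, is 10⁵ divided by 10⁶, or 0.1. We are already at the recommended starting point, so my colleague's ordinary reading is appropriate.

I will check the viability records, plot every tumor weight, and estimate the difference between groups with a confidence interval, accounting for the two runs. The interval will show how large a reduction remains compatible with our data. If the analysis agrees with my first impression, I will write that we detected no suppression at these cell numbers in this model.

Results elsewhere are mixed even on whether stroma suppresses, so checking that our own runs agree matters most. I will make no claim about untested doses or established tumors.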